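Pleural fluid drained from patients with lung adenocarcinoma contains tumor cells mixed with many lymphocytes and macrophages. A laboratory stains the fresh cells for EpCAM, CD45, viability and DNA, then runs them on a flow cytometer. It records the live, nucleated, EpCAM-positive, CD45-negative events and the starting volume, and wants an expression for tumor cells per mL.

Leukocytes shed vesicles that can give tumor cells CD45, so CD45-negative counts can fall short. Classify EpCAM-positive cells by pooled CD3, CD14, CD16, CD19, CD20 and CD56 instead. Those lacking these lineage markers comprise A (CD45-negative) and B (CD45-positive). Tumor cells can also carry CD3, CD14 or CD16, which requires a third term, C: lineage-positive events collected separately and verified by imaging and ideally copy-number profiling. It follows that:

Tumor cells per mL = (A + B + C) / volume.

Report each term. This reasoning comes from blood, so verify B in pleural fluid too.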